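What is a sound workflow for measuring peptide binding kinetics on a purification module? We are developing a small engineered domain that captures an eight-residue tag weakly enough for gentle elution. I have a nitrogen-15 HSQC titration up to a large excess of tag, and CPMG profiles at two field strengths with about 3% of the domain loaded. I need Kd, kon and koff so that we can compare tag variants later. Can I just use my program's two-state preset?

The preset probably floats the bound fraction, pB, and assigns one R2 to both states. Even a short tag can exchange among bound conformations, which makes the bound R2 unexpectedly large. The program then lowers pB, and Kd can end up around ten times too high despite convincing curves and accurate shifts. Support for that figure is limited to one domain, so test your system as follows.

1. Examine the spectra with the most tag. Binding-site peaks that remain weak, beyond residual free-bound broadening, suggest exchange inside the complex. Recovery on warming strengthens the case.

2. Extract Kd from fast-exchanging titration peaks or full lineshape analysis, under the conditions of your CPMG sample.

3. Compute pB = [S − √(S² − 4PL)]/(2P) for that sample and hold it fixed. Here P is total binding sites, L is total tag, and S = P + L + Kd.

4. Fit both fields using the Bloch-McConnell equations, with separate free and bound R2 values for each residue and field. Share kex globally and fit one |Δω| in ppm per residue. This step and the previous one make the real difference.

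5. Convert to koff = (1 − pB)kex and kon = koff/Kd. Rerun over the uncertainties in Kd, P and L.

6. Run the preset too, and compare its Kd, (1 − pB)(L/pB − P), with the titration. If they agree and the bound peaks are sharp, equal R2 values are reasonable.

7. Verify that the constrained model fits at least as well, still matches the titration shifts, and puts high bound R2 values on the weak peaks. Expect χ² to improve only slightly. Its agreement with the titration Kd is built in and counts for nothing.

Give koff from both models, because in theory the preset's kex takes up the R2 difference. When ranking tags, rely on conclusions that hold either way. Treat the bound R2 as an effective parameter that can also hide concentration errors. Describing the bound conformations themselves would take more data and at least three states.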